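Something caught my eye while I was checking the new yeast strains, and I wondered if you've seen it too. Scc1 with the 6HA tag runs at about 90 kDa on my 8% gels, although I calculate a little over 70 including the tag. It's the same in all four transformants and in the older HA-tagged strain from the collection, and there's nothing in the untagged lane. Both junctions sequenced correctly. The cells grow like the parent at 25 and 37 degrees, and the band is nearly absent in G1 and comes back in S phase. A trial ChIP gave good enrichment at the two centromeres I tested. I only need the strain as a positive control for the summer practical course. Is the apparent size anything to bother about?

No, that's normal. Scc1 is well known for running above its calculated size, as acidic proteins with long disordered regions often do, and HA repeats tend to add more apparent mass than you'd predict. Your blank untagged lane, correct junctions, cell cycle pattern and centromere enrichment all say it's the right protein, and normal growth shows that the tagged version works. Freeze it down and use it.

Two things will help with the course:

- Put "runs at about 90 kDa" in the handout, beside a picture of your blot, so the students don't look for it at 70.
- Give them log-phase or nocodazole-arrested cells, since G1-arrested or saturated cultures will give a much weaker signal.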